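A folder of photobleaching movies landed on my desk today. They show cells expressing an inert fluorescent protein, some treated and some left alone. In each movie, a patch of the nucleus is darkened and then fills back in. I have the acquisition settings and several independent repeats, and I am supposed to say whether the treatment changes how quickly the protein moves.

These curves arise as bleached molecules trade places with bright ones, starting while the laser is still on. Any sluggish minority gets bleached disproportionately, so a few percent could shift my fitted diffusion coefficient without the majority changing speed.

I'll therefore simulate the true bleach length and delay, fitting each condition with one population first. Only some labs find a slow pool, so I must check my own averaged residuals. A second population stays only if it eliminates a repeatable mismatch. In that case, I'll make two comparisons, one of the fast coefficient and one of the slow fraction.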